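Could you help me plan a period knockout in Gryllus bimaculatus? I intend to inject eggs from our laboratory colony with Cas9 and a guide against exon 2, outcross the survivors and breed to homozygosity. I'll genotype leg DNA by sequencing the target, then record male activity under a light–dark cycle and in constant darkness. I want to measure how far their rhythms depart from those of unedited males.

A sequencing trace is built from whichever gene copies amplify. One white-eyed colony of your species carries a natural null deletion in period that stops exons 2 and 3 from amplifying. Homozygotes look like failed reactions, and heterozygotes should read as wild type. Whether your colony has it is an open question, so verify two intact copies in founders, outcross mates and controls. Nocturnal behavior is no assurance, since homozygous males stay nocturnal under a light–dark cycle.

1. Clear uninjected animals that show two alleles at the target. Also clear unedited animals if they, or both parents, have verified intact sequence and normal copy number across the gene. Mixed reads from injected animals don't count, as they can reflect mosaicism.

2. For the others, amplify exons 1, 2 and 3 alongside an unlinked amplicon and known wild-type DNA. If either control fails, redo the extraction or PCR.

3. If the controls work but exons 2 and 3 fail, house the animal separately. Confirm with amplicons along the gene and by sequencing head cDNA amplified between exons 1 and 16. The known allele retains exon 1, and its transcripts lack exons 2–10.

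4. Look for heterozygotes, which that first PCR misses. Run replicate qPCR on leg DNA for exon 2 against a single-copy autosomal reference, calibrated to an uninjected cricket with two exon 2 alleles. Accuracy here isn't established, so first check primer efficiencies and repeatability on known two-copy animals.

5. Keep ratios near 1 and repeat ambiguous ones. Retest values near 0.5 or zero with exon 3 to exclude primer mismatch, and set confirmed cases aside. This identifies missing exon copies without showing what causes an abnormal rhythm.

If the deletion turns up, the first thing to try is breeding solely from two-copy animals. Recheck their offspring and every apparent edited homozygote before you record activity.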